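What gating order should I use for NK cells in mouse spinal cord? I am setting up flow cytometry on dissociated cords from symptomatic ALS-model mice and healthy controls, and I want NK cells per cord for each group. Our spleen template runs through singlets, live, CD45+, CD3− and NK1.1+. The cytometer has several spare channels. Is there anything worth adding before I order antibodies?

Assign lineage before you gate on NK1.1. Plot CD45 against CX3CR1 to separate microglia (CD45-intermediate, CX3CR1+), macrophages (CD45-high, CX3CR1+) and possible lymphocytes (CD45-high, CX3CR1−). Then remove F4/80+ myeloid cells from that last group, since bright CD45 does not make a cell lymphoid. Keep CD11b out of any dump channel, because mature NK cells carry it.

The order matters because microglia and other myeloid cells can display NK1.1 in symptomatic SOD1-G93A cord. Raised microglial Klrb1c, the NK1.1 gene, points to true expression that Fc block will not remove. Your spleen template could therefore show an increase while NK cells, and innate lymphoid cells generally, stay flat.

Within the nonmyeloid gate, count CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to set aside type 1 innate lymphoid cells. Also report NK1.1+ numbers for each myeloid compartment, with thresholds set on its own background.

Findings differ between labs, so test this on your samples. Overlay the events from your spleen template on the CD45/CX3CR1 plot and see where they land.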